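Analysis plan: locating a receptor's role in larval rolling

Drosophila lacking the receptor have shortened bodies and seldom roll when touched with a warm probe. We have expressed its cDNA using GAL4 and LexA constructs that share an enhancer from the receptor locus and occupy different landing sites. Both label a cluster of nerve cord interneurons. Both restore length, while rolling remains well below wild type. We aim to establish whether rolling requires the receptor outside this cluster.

Each rescued larva receives both a restored receptor and an extra piece of the receptor's regulatory DNA, and its behavior reflects both. That piece could impair rolling while sparing length, and do so in either construct. We will therefore test the drivers before inferring missing cells.

1. **Measure each driver alone.** This is the deciding comparison. Larvae with normal receptor function will carry a driver at the rescue's copy number, with no effector. We will compare them with background-matched driverless larvae, analyzing rolling and length separately.

2. **Trace any defect.** Reduced rolling with both constructs will implicate their shared fragment. A different enhancer in the same vector and site will help exclude vector effects.

3. **Reassess the rescues.** Rescued mutants will be compared with driver-only larvae as well as wild type. If driver-only larvae roll poorly, we will draw no conclusion about location from weak rescue.

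4. **Obtain independent access.** We will choose a sparse driver from an unrelated locus, verify overlap with the cluster using an endogenous receptor reporter, and require normal rolling with that driver alone.

5. **Run rescue and knockdown without the fragment.** Effectors will stay the same. Full rescue, plus knockdown that reproduces the defect, will support action in the new driver's cells. We will establish which of those express the receptor before crediting the cluster.

6. **Review combined genotypes.** If the fragment interferes, intersection or subtraction designs containing it will be used only for anatomy and unaffected traits.

If both original drivers are harmless alone, we will turn to coverage, timing, dose, isoform and background. Evidence for this kind of interference is limited, and its frequency and mechanism are unknown. We will not assume that it simply lowers native receptor expression or that supplying more cDNA would overcome it.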